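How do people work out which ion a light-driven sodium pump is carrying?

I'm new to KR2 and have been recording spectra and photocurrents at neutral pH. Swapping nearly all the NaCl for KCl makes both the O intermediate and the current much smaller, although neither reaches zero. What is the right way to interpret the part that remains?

Best answer: Run a third buffer that keeps your residual sodium but replaces potassium with N-methyl-D-glucamine (NMG), which is too bulky to be pumped. Keep pH and ionic strength the same throughout. Anything KCl gives beyond the NMG level points to potassium.

Your swap removed a good substrate while supplying lots of a poor one. Roughly 100 mM potassium supports slight pumping and a visible O signal, whereas 1 mM sodium by itself yields almost no O at neutral pH.

Confirm by changing the internal solution in whole-cell recordings. Below saturation, extra substrate should give a larger steady current that decays faster when the light goes off.

Also resist reading "no O" as "proton pump". O can grow or shrink without a corresponding change in transport. Test protons directly by varying internal pH from 6 to 9 at low sodium, with a known proton pump for comparison. Even a flat response leaves very high-affinity proton transport open.

Not every lab sees the same behaviour, so titrate potassium yourself without altering sodium.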